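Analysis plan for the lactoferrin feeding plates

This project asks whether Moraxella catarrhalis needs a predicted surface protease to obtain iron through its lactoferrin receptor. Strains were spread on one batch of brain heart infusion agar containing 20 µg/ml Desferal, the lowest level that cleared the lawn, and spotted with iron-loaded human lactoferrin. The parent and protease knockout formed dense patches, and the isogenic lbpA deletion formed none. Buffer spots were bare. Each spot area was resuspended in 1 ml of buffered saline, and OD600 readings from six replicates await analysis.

Compare the knockout directly with its parent using the existing readings. Subtract the buffer values, calculate the knockout-to-parent ratio for each replicate, and report the mean with a confidence interval.

Minimal chelation misleads when cells lacking the receptor can also feed at the spot, as can happen with transferrin. Here the lbpA deletion failed under identical conditions, so growth already depends on the receptor and the Desferal level can stand. A ratio close to one, with a narrow interval, will be reported as showing that the protease is dispensable under these conditions.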